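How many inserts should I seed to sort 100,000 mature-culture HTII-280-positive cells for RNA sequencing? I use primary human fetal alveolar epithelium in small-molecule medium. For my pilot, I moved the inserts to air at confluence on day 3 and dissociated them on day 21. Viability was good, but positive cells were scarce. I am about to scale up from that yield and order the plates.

Type II cells in these cultures mostly appear after confluence, and submersion favors their accumulation. Your day 3 lift probably lowered the yield, which would inflate your order. Repeat the pilot with both chambers filled for 14 days, followed by seven days in air for maturation, using the same medium throughout. Then calculate inserts needed as 100,000 / viable HTII-280-positive cells recovered per insert, rounding up and adding spares. The best timing is uncertain across lots, so include a few inserts on your old schedule and sort both groups on day 21.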